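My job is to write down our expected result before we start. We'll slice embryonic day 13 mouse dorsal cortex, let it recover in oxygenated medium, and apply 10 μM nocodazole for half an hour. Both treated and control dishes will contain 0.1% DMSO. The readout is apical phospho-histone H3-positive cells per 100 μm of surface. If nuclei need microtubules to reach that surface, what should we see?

Solvent toxicity is the obvious worry, but DMSO is matched between dishes, so it won't explain a difference. I'm less comfortable that both the top and bottom of my fraction are exposed to the drug. A divisor that responds to treatment can manufacture an effect or bury one. In lipid analysis, the signalling lipid PIP2 is divided by its precursor, PI, but knocking down the enzymes that make PIP2 can lower PI too, concealing a real loss.

My divisor is apical length, and here the known risk runs upward. Microtubules keep progenitors tall and narrow, and brief nocodazole can thin the wall while lengthening its apical face 1.2–1.3-fold. So I might see about 20% fewer mitoses per 100 μm with no change in their number, and mistake that for blocked migration. Findings differ between labs, which makes this something to test in our slices.

My prediction will be that raw density may fall, with much of the fall disappearing on correction. I'll photograph each slice before and after, trace the apical contour between identical landmarks, and calculate s as the treated length ratio over the vehicle ratio. Then I'll multiply treated density by s, carrying its uncertainty along. Only a deficit surviving that step would suggest impaired migration.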